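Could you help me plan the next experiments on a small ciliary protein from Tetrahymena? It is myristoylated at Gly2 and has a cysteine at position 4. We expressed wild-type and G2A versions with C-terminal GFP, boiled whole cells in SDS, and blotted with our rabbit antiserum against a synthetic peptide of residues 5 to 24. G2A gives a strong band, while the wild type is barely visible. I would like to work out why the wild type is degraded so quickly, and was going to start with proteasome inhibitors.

Hold off on the inhibitors until you have blotted those lysates with anti-GFP. The wild type may be present in full. An antiserum made against a lipid-free peptide can almost completely overlook a protein with myristate next to that stretch. Starting the immunogen at residue 5 does not rule this out, and neither does boiling or using a polyclonal. Here is the order I would follow.

1. Compare the full-length GFP bands. If they are similar, the apparent loss comes from detection. If the wild type is also weak by GFP, lower abundance is real and turnover is worth pursuing.
2. Build a pair of standards. Your G2A strain supplies an unmodified control, but the cleanest pair is the wild-type fusion expressed in bacteria with and without N-myristoyltransferase.
3. Establish their modification independently, through tritiated myristate incorporation or an intact mass increase of 210 Da. Mass also helps you judge completeness.
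4. Run twofold dilutions of each and probe with the antiserum and anti-GFP, keeping only exposures where signal tracks loading.
5. Make a Cys4 mutant and a Gly2/Cys4 double mutant in Tetrahymena. Cys4 may be palmitoylated, and G2A would usually prevent that as well. If the cysteine mutant stays hard to detect while the double mutant is clear, palmitate is not needed for the effect.
6. Calculate antiserum signal divided by GFP signal, expressed relative to the unmodified standard. Let r be the value for completely myristoylated protein and R the value for your sample.

Should r approach one, the antiserum measures the total. Should it approach zero, use GFP for totals and the antiserum for unmyristoylated protein. That fraction is (R − r)/(1 − r), provided signals add linearly, which you should verify with defined mixtures. Never take an empty lane as evidence of myristoylation without a GFP band.

The precedent is only one antiserum, and the mechanism is untested, so yours could behave differently.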